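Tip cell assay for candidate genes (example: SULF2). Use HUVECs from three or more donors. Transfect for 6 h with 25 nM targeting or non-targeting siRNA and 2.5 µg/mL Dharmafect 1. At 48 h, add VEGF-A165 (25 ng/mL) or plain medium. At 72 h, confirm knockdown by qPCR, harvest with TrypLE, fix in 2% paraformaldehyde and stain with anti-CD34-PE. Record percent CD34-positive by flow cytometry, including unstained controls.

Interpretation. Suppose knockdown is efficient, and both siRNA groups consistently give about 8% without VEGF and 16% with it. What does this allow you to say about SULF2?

The rise from 8% to 16% shows that the cells respond to VEGF and that the assay can register a change in the CD34-positive fraction. The non-targeting group has undergone the same transfection, harvest and staining, so it provides the appropriate comparison.

A percentage does depend on division and survival as well as on changes of phenotype. Knockdown could, in principle, reduce tip cell formation while also removing non-tip cells, leaving the ratio unchanged. To hide a halving of tip cell numbers, however, it would have to halve the non-tip population too. That compensation would have to fit both the basal and stimulated conditions, and recur across donors. Nothing here suggests such a coincidence, and losses on that scale would usually be apparent at harvest. Equal toxicity to both populations would not alter the percentage at all.

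A more relevant limit is that qPCR measures the transcript, whereas SULF2 acts outside the cell by removing 6-O-sulfates from heparan sulfate. Existing enzyme and previously modified chains could outlast the message. The 48 hours before stimulation allow considerable turnover, particularly of cell-surface heparan sulfate, so an entirely unchanged starting state is unlikely. Residual enzyme or SULF1 could still supply enough activity, which limits any claim that sulfatase activity is dispensable but does not invalidate the knockdown result.

The supported conclusion is that efficient SULF2 knockdown has no detectable effect on the CD34-positive tip cell fraction in these HUVECs, either at baseline or after 24 hours with 25 ng/mL VEGF-A165. The twofold response is preserved, so SULF2 does not appear to be limiting for this phenotype under these conditions. This is a sound negative result, although it does not address sprouting, migration or responses to lower VEGF concentrations.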